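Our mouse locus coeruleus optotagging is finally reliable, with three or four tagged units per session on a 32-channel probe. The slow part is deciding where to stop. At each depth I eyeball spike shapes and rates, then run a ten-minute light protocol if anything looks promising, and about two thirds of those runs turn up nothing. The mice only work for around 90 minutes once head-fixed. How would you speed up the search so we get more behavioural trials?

I'd replace the eyeballing with a 30-second light screen at every depth, and move the full protocol to after the behaviour. At your hit rate, you spend about 30 minutes on light runs per successful site, and you should get most of that back.

Start with 60 pulses at 2 Hz, each 5 to 10 ms, at your usual power. Skip sorting and plot light-aligned threshold crossings on all 32 channels, using an online PSTH such as the one in Open Ephys. Look for a consistent rise on neighbouring channels at the latencies your tagged units normally show, ignoring artefacts at light onset and offset. Faster trains can mislead because LC cells inhibit themselves after firing.

Before using it live, run the same analysis on the first 60 pulses of your existing successful and empty runs. That tells you where to set the threshold and how many good sites you'd miss. If they separate poorly, try 120 pulses.

On the day, go to about 200 microns above that mouse's last successful depth, then screen every 50 to 100 microns, with larger steps if your sites span a long distance. Once the response is centred on the array, stop and allow about ten minutes for settling, then repeat the screen and start the task. I'd cap the search at 15 minutes and take the best responding depth, since chasing one more unit costs trials on all the others.

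The final tagging run doesn't need a motivated mouse, so it costs no working time. Keep it in the same continuous recording and sort everything together, using the last screen to check that the same units were there at the start.

If light artefacts swamp the quick screen, use the brief burst and pause after an unexpected sound or air puff to choose a depth, then confirm with two minutes of light and inspect the evoked waveforms.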